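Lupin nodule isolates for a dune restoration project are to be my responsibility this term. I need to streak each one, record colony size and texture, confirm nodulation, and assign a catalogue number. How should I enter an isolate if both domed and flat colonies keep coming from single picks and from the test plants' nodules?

My first instinct is one number with a note saying "two forms," but that assumes each colony began as one cell. Soybean nodule isolates can carry two different bacteria through streaking and plant passage. The evidence is from soybean, yet I have no grounds to exempt lupin.

I'll restreak part of a colony as a control, then split the rest between plain buffer and buffered sodium deoxycholate. The detergent treatment has worked after failed streaking, although agitation alone might be enough. I must first find a dilute concentration that both types tolerate, because a dead partner would pass for a clean culture. I'll vortex both tubes at top speed for five minutes, plate dilutions, and wait a week or longer.

Then I'll replate several domed and flat colonies and run BOX-PCR fingerprints. Stable forms with matching patterns would point to variants of one strain, while continued splitting leaves purity unresolved. If each breeds true and the patterns clearly and repeatably differ, I'll assign two numbers and test each line for nodulation.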